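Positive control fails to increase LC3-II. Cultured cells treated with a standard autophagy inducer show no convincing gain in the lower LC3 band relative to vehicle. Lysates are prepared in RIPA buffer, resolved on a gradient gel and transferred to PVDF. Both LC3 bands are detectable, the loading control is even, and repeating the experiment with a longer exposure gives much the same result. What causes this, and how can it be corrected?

Most likely, LC3-II is being degraded as quickly as it forms. Induction increases both its production and its lysosomal turnover, so the steady-state band may barely change, or even weaken if clearance speeds up more than formation.

Test this with four conditions: vehicle, inducer, bafilomycin A1 (100 nM for the final 2 hours), and inducer plus bafilomycin. Normalize LC3-II to the loading control rather than LC3-I, using unsaturated exposures.

- If the combination exceeds bafilomycin alone, induction worked. Include this comparison routinely.
- If bafilomycin raises LC3-II but the inducer adds nothing, suspect weak induction. Rapamycin performs poorly in many lines, so try fresh Torin 1 at 250 nM for 2 to 4 hours, or EBSS for 2 hours after washing away the medium. Loss of phospho-S6K (Thr389) confirms mTORC1 inhibition.
- If LC3-II is already strong in vehicle, the cells may be stressed. Use them at 60 to 70% confluence and refresh the medium a few hours before treatment. Some lines, including renal carcinoma lines, have high basal flux even when healthy, and an active mTOR inhibitor may then lower LC3-II. This depends on line, dose and timing, so run a time course and check that lysosomal blockade prevents any fall.
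- If even bafilomycin does nothing, substitute 50 µM chloroquine and run a responsive line such as HeLa alongside to distinguish a reagent problem from your cells.

Since both bands are detectable, the gel and transfer are unlikely culprits. Run lysates promptly because LC3 tolerates freezing and thawing poorly. If results remain borderline, p62 loss over 6 to 24 hours provides supporting evidence.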